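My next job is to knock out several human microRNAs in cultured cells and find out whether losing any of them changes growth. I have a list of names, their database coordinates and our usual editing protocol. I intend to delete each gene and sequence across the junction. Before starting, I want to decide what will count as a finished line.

A clean junction won't tell me the RNA has vanished. Some microRNAs, including miR-1275 and miR-4466 from chromosome 6, also match transcribed ribosomal DNA that older assemblies mostly lack. I'll therefore search each sequence against a complete assembly.

Extra hits are only possible sources. Evidence conflicts between labs, and miR-1275 becomes undetectable by RT-qPCR in MCF-7 cells lacking its annotated gene. So I'll measure mature RNA in my own parental and deleted cells, whatever the search finds. Where much survives, I'll test other candidates. Where it disappears, I'll call the line finished.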